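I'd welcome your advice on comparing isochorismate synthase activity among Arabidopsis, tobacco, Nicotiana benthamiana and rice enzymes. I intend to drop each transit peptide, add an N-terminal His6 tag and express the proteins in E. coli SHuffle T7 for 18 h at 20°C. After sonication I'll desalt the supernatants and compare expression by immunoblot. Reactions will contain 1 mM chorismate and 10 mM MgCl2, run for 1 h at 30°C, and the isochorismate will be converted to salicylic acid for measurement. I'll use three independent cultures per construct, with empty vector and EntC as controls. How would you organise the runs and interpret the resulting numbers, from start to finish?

Bacterial expression works best for proteins that fold without specialised partners or modifications. Plant isochorismate synthases fit reasonably well, being soluble plastid relatives of bacterial enzymes that need magnesium and have no established requirement for an activating modification. SHuffle was designed for disulfide-containing proteins, which these are not expected to be, but the host would have to inactivate most of one homologue selectively to create a severalfold difference. With transit peptides removed, cool expression and soluble protein measured, that is a secondary concern. An inactive construct merits a check in a reducing strain before being called intrinsically inactive.

The endpoint needs more attention. The reaction is reversible and levels off at roughly 0.4 mM isochorismate from 1 mM chorismate, so two active extracts could look alike after an hour. A dilution series and short time course will identify loadings that stay below about 10% conversion.

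Crude extracts also contain host enzymes that make or consume these compounds. Background should be modest beside overexpressed enzyme in iron-replete cultures, but matters for weak constructs. Empty vector measures production, while spiking EntC into each extract checks for losses or inhibition.

The plan is sound, and is best run as three blocks, each containing one culture of every construct and both controls. Desalt identically, quantify full-length soluble protein on a linear-range anti-His blot, and equalise total protein with empty-vector extract. Include no-extract and unconverted samples, stop reactions consistently, and convert them together alongside salicylate standards in extract. Subtract the empty-vector value, divide by time and relative enzyme amount, and express each result against Arabidopsis within its block. EntC confirms that the assay worked. The resulting differences are relative activities of the recombinant enzymes at 1 mM chorismate and 30°C. Background-level results should be reported as below detection, and the ranking should not be equated with salicylate production in the plants.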